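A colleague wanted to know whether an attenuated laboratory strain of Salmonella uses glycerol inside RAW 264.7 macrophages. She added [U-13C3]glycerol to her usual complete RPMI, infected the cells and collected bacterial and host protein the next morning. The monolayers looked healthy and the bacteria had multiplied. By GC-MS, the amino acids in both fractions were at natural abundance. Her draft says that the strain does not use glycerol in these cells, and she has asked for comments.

The draft should call this experiment uninformative about bacterial glycerol use. The tracer has to pass through the macrophage, and with the host also unlabelled, nothing shows that it arrived.

The first suspect is the 11 mM glucose in RPMI. In Listeria-infected J774A.1 macrophages, even 2.5 mM glucose can abolish labelling from glycerol in both partners while the cultures stay healthy. Merely lowering glucose is therefore risky. Since prolonged withdrawal harms those cells, the remedy is to remove it completely for a short time. The evidence is limited to one mixture in that cell line, so she should pilot her own system as follows.

1. Grow the macrophages in their normal glucose-containing medium.
2. At infection, wash them and change to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Run a parallel infection with both tracer and glucose.
3. Keep every later medium change in the first arm free of glucose. Dialysed serum is a reasonable but untested precaution.
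4. Harvest after about six hours, comparing host viability and bacterial counts between the arms.
5. Analyse amino acids from bacterial and host protein separately by GC-MS.
6. Correct for natural abundance and calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i labelled carbons out of n.

If label appears only without glucose, her original medium was masking it. Bacterial enrichment well above the host's would make direct use likely, and a mutant unable to catabolise glycerol could confirm that. If both fractions remain blank, delivery is still unproven.

A positive result would show that the strain can use glycerol inside these cells. It would not give the contribution under normal feeding, because withdrawing glucose may increase reliance on glycerol.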